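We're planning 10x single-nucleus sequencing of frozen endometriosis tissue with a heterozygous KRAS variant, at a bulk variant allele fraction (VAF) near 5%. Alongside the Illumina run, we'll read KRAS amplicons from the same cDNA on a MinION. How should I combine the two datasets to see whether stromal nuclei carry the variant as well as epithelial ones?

Make two call sets, one matching barcodes only and one also matching Illumina's KRAS UMIs. Barcode-only consensus can give severalfold too many mutants for MTOR in brain nuclei, which is reason to check KRAS too. With evenly expressed alleles, about 2 × VAF × mean(1 − 0.5^n) of genotyped nuclei should be mutant, n being each one's UMIs at the site. Should either set greatly exceed that, increase the read and UMI support required. Then judge the stroma from UMI-matched calls, reporting it as unresolved if few stromal nuclei have genotypes.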